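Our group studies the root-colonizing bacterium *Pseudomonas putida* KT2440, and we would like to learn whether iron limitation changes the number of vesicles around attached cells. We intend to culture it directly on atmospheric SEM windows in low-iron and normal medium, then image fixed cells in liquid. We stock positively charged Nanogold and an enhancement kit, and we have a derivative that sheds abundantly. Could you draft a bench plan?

The usual preparation would be to label with gold, enhance, and count once the cells look sharp, but sharp cells don't show that vesicles are visible. In *Flavobacterium johnsoniae*, that preparation leaves released vesicles indistinct even around heavy shedders, and a modified NCMIR counterstain after the gold makes them countable. It isn't established that *P. putida* behaves the same way, so begin with a pilot.

Set up two dishes of your abundant shedder and a cell-free dish of each medium. One shedder dish skips steps 4–8. Use a fume hood, stay at room temperature except where noted, and rinse with double-distilled water between labeling, enhancement and stains.

1. Grow the cultures overnight on the windows, and do all processing there.
2. Fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4.
3. Apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes, and enhance for 10 minutes.
4. Wash with 0.15 M cacodylate plus 2 mM calcium chloride, pH 7.4. Incubate for 20 minutes in that buffer with 2% osmium tetroxide and 1.5% potassium ferricyanide.
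5. Change to filtered 1% thiocarbohydrazide for 20 minutes.
6. Change to 2% aqueous osmium tetroxide for 30 minutes.
7. Refrigerate overnight at 4 °C in 2% uranyl acetate.
8. Add 0.4% lead citrate for 2 minutes.
9. Image in glucose solution to scavenge radicals.

Express counts both per cell and per area. They describe what stays near the window, so don't present them as total release.

If a blank contains particles, or neither shedder dish shows vesicles, go to negative-stain TEM before interpreting anything. If the blanks are clean and only the counterstained dish shows vesicles, accept the extra night and use the full sequence for both iron conditions.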